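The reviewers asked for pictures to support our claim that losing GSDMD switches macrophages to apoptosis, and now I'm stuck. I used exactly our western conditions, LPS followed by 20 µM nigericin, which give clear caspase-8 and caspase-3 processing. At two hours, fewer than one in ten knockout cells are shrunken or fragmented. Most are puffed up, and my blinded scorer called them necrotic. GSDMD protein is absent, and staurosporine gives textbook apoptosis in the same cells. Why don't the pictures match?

Most likely nigericin itself is masking the apoptotic shape. This ionophore can swell GSDMD-deficient macrophages, probably osmotically, while their apoptotic caspases are active. Try 5 mM ATP after LPS, which should let knockouts shrink and fragment while wild-type cells balloon. This varies between labs, so compare both triggers and repeat the western alongside. Include MCC950 controls, since ATP also causes blebbing without NLRP3.

Two hours may also be too late, since apoptotic cells eventually swell and lyse. Film knockout and wild-type cells every two to three minutes for three hours from stimulation, with annexin V and propidium iodide in calcium-containing medium. Sustained shrinkage and annexin binding before dye entry would support apoptosis followed by secondary necrosis. Without live imaging, try 10, 20, 40, 60 and 90 minutes. Avoid washing, which removes loose apoptotic cells and may have lowered your count.

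If knockouts balloon with ATP too, caspase-3 may be cleaving GSDME and driving lysis directly. Blot your existing lysates for cleaved GSDME, then test by knockdown, since cleavage alone doesn't prove responsibility. If you need nigericin pictures, pilot 5 to 10 µM with a matching western, though swelling may persist.

Give the reviewers a time series for both triggers with the fraction of cells following each course. If few pass through an intact apoptotic stage even with ATP, change the claim to say that GSDMD loss leads to apoptotic caspase activation followed by lysis.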